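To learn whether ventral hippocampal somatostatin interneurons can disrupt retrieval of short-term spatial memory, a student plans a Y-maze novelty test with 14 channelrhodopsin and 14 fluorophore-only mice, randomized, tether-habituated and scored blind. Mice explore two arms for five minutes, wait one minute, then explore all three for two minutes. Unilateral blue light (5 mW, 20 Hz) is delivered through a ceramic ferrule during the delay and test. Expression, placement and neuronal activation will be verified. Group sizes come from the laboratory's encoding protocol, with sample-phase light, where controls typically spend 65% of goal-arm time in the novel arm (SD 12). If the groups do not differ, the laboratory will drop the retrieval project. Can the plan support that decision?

For a null to justify dropping the project, I need the manipulation to work, the controls to show a preference, and a loss of that preference to be detectable. Expression, placement and activation will be verified, while randomization, habituation and blinding cover the obvious biases.

I'll check the numbers next. Controls at 65% have 15 points to lose before chance. With SD 12 and 14 per group, the standard error of the difference is about 4.5 points. That gives nearly 90% power for complete loss, but only about 35% for a halving. There is little slack, so the 65% has to hold.

That figure came from mice illuminated during the sample phase, which then chose arms with the light off. Now the light flashes while they choose. Could that affect controls? Heating should be modest with pulsed 5 mW light. But ceramic ferrules and sleeves are translucent, and no shielding is mentioned. A blue flicker on the head could distract the mouse or compete with the distant cues it needs to recognize the novel arm. Tether habituation doesn't cover that.

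The fluorophore group gets the same flicker, which protects against a false positive. It doesn't protect against both groups drifting toward chance. If controls fell to 57%, even complete disruption would be detected only about a third of the time. I don't know that they will fall, but the encoding data cannot tell me, and every histological check could pass while the assay had no memory signal left to disrupt.

Unilateral delivery also leaves one hippocampus unstimulated. Driving interneurons on one side might disturb the wider circuit, so it is a reasonable attempt, but a null would apply only to that manipulation.

So I wouldn't let a bare lack of difference end the project. I would cover the ferrule junction with opaque shielding and confirm, in a separate control pilot, that novelty preference survives light during the delay and test. Then I would run the comparison, abandoning this unilateral approach only if its controls clearly exceed chance and the confidence interval excludes a prespecified loss worth pursuing.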